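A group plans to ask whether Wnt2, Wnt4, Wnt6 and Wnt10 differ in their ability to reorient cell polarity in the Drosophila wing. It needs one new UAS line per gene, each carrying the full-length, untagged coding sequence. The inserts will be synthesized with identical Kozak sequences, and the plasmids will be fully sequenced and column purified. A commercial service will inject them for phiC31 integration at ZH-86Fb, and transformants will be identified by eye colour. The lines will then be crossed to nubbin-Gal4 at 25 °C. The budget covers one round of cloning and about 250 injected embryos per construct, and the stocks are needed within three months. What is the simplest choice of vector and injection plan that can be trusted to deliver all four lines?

My first thought is plain pUASTattB, with each construct injected separately. A common landing site and Kozak sequence make the lines comparable, sequencing excludes cloning errors, and column purification makes dirty DNA an unlikely problem. Mini-white should be readily scored at 86Fb.

Are 250 embryos enough? If I assume that 20% become fertile adults and 20% of those transmit, I get 250 × 0.2 × 0.2 = 10 founders. That is ample, provided the plasmid is harmless.

But is it silent without Gal4? The hsp70 minimal promoter leaks a little. That rarely matters for one integrated copy, but injection puts a great many copies into an embryo that is about to pattern itself. These encode active, secreted signals, so a few expressing cells could disturb their neighbours. I see a risk that one or more constructs will kill or sterilize the embryos that received the most DNA, though labs' results on such Wnt toxicity are mixed. Nothing stated excludes that, and the wing driver is irrelevant at this stage.

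I could dilute the DNA, but that also reduces integration, and I don't know a safe dose. Trying the plain vector first would often work, but leaves no money to reclone a failure. A removable transcriptional stop between promoter and coding sequence should suppress the leak while preserving the untagged protein.

Does removing it fit the deadline? Allowing three weeks for cloning, four to identify transformants and five for excision and balancing gives 3 + 4 + 5 = 12 weeks. That is tight, although the unexcised lines could also be used directly with nubbin-Gal4 and UAS-FLP.

I would build all four in one attB UAS-FRT-stop-FRT vector, with mini-white outside the cassette, and inject each separately into its 250 embryos at the service's normal concentration. I would then remove the stop with germline FLP, confirming excision by PCR. I expect all four lines and am fairly confident of recovering them. I am much less sure that the plain vector would fail, but the group has no second attempt.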